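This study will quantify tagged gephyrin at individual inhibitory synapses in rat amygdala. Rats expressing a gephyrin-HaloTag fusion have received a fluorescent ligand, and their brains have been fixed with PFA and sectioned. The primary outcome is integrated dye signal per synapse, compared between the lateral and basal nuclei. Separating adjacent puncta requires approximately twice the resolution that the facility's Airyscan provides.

Per-synapse values could be biased downward if sections were expanded with routine protease or hot SDS treatment, because dye leaves with any released protein. We will therefore expand unsoftened tissue. Pure water is expected to give only about twofold expansion in this gel, whereas PBS would sacrifice resolution.

Sections will be anchored (0.033 mg/ml acryloyl-X in PBS, 1 hour) and shaken on ice for 30 minutes in monomer solution (2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO in PBS). Following polymerization (37°C, 1 hour), trimmed gels will pass directly into three 1-hour pure water washes. They will be mounted flat for Airyscan imaging, and segmented puncta will be corrected for local background and summarized by nucleus within each rat.

The recipe comes from mouse work, and laboratories report mixed outcomes in water. One rat section must first show roughly doubled landmark distances, no cracking or distortion, and preserved background-subtracted fluorescence summed across matched regions.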